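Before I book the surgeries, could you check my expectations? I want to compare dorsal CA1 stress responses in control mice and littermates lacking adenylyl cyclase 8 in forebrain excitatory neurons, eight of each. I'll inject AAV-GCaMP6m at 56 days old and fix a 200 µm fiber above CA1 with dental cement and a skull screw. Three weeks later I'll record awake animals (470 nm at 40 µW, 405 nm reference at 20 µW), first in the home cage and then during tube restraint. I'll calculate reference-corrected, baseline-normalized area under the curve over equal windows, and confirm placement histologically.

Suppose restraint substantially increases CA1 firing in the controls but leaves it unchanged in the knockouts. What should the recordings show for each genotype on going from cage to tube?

GCaMP6m fluorescence under 470 nm excitation rises with firing-related calcium, while the 405 nm signal is nearly calcium-independent and tracks shared optical changes. Could struggling or altered blood flow mimic activation? The cemented fiber should move very little, and the reference removes most motion artifact. Hemoglobin correction is less exact, but the remainder should be small beside a substantial population response, and both genotypes get the same restraint.

So I'd expect the controls' corrected area under the curve to rise clearly from cage to tube, while the knockouts stay near their own cage baseline. Comparing that within-mouse change between genotypes should show a larger increase in the controls.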